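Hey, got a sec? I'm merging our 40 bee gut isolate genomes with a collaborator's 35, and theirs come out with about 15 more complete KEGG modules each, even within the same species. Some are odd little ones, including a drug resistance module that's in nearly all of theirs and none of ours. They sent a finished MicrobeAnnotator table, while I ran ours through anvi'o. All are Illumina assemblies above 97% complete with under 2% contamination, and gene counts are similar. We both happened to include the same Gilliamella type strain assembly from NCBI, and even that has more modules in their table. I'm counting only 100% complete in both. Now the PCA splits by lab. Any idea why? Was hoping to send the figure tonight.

The split is almost certainly the pipelines, since the identical Gilliamella assembly gives different answers. There are two likely causes:

- KO assignment is my first bet for the odd little modules. KOfam profiles built from very few sequences have no bit score threshold. Anvi'o skips them by default, but MicrobeAnnotator (at least v2.05) accepts any hit, and one false KO can complete a short module. Its extra similarity searches can also add KOs.
- Module scoring may also contribute, since the tools use different module definitions and parsing rules.

To tell them apart, get their KO list for the shared strain and check the drug resistance module against its KEGG definition. If required KOs are missing, or both lists have the same relevant KOs, it's scoring. If only theirs has them, it's annotation, so check whether they lack thresholds in KOfam's ko_list file.

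One rerun fixes both. Ask for their 35 FASTAs and run anvi-gen-contigs-database, anvi-run-kegg-kofams and anvi-estimate-metabolism with your KEGG snapshot and settings, probably a few hours on a server. Use the same completeness measure throughout, with the threshold at 1 (the default is 0.75). Confirm that the two Gilliamella copies match, then drop one.

If they can only send KO lists, remove KOs lacking a threshold in their KOfam release from both sets, and mark modules that depend on them as unassessed. Then score both through anvi'o with --enzymes-txt, though annotation differences will remain. If nothing arrives tonight, send a PCA of your 40 alone, because deleting the odd modules won't remove the bias.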